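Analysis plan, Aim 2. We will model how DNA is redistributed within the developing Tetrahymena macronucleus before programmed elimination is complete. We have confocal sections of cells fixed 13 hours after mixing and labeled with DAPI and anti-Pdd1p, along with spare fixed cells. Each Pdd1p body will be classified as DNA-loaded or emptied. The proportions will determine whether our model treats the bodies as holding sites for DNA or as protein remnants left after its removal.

Classification will require restaining spare cells for Pdd1p with a sequence-independent antibody against double-stranded DNA. These bodies are DAPI-dim yet intensely antibody-positive, so they probably concentrate DNA, and our existing images would wrongly favor the remnant model. Because the cause is unknown, another dye could repeat the error.

We will outline bodies using Pdd1p and divide their mean antibody intensity by that of the nucleoplasm, subtracting background from both. Ratios above 1 will indicate enriched staining, without implying absolute concentration. Parallel fluorescence in situ hybridization (FISH) will test for germline-limited DNA before we fit the model.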